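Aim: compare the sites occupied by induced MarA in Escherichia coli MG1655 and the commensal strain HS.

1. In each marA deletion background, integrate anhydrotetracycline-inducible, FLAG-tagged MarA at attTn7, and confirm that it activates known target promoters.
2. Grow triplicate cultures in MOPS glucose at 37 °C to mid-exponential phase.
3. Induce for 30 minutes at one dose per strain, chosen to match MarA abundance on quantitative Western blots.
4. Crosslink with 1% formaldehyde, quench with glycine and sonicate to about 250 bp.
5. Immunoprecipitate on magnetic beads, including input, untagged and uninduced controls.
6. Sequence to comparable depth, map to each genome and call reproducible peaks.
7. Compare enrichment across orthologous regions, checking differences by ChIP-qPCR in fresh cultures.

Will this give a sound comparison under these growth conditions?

These tools were largely established in K-12 strains, so the main question is whether they will behave comparably in HS. A commensal isolate can differ in its envelope, efflux and protein turnover, and the same anhydrotetracycline dose need not yield the same amount of MarA. Since weak sites fill as MarA rises, that could masquerade as a difference in site preference. Choosing doses by quantitative Western blot addresses this directly, and deleting native marA removes untagged competitor. Ordinary inducing doses have little antibiotic activity, so unequal doses are a minor concern.

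The construct also needs a suitable insertion site and a harmless tag. The attTn7 site is conserved in E. coli, and confirming target activation in each background shows that the tagged protein functions. Surface differences are unlikely to exclude a molecule as small as formaldehyde, while shearing both strains to the same size keeps resolution comparable. Input samples account for copy number differences, including replication gradients, and the untagged and uninduced controls expose nonspecific recovery and leaky expression.

Genome content could mislead if HS reads were forced onto the MG1655 reference, because missing or divergent sequence would resemble lost binding. Mapping to each genome and comparing orthologous regions avoids that. A peak could also fall just either side of the calling threshold in the two strains, but you are comparing enrichment and checking differences in fresh cultures, which guards against this.

Finally, Rob and SoxS recognise overlapping sequences, and their levels, along with nucleoid proteins and accessory DNA, may differ between strains. Any resulting change in MarA occupancy is part of what you want to measure. It would become a problem only if you attributed every difference to the binding sequence, or extended the result to native MarA levels.

I would go ahead as planned. The risk of a technical difference passing for a strain difference looks low, and I am fairly confident the comparison will be sound under these conditions.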